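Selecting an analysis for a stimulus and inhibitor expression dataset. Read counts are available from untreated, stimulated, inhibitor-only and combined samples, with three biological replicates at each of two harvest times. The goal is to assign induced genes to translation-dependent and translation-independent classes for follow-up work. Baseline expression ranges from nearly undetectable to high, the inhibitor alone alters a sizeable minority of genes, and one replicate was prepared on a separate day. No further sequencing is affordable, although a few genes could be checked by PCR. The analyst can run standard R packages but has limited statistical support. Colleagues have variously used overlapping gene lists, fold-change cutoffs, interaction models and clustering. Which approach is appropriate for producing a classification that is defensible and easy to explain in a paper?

Fit one model in DESeq2 or edgeR, then classify genes by how much induction survives the inhibitor, allowing an unresolved class. Overlapping lists mistake nonsignificance for absence of a response, fold changes alone are unreliable at low counts, and clustering is best kept for display.

Combine treatment and time into an eight-level group factor and use the design ~ batch + group, with batch representing preparation day. This works provided the separately prepared replicate spans the conditions. Check a PCA plot, and keep genes with at least ten counts in three samples, which preserves those that are silent before stimulation.

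At each time, extract three contrasts: stimulated versus untreated, combined versus inhibitor alone, and the difference between these, which is the interaction. Define induced genes by the first, using an FDR below 0.05 and at least twofold induction. Calculate retained induction from mean normalised counts as (combined − inhibitor alone)/(stimulated − untreated). Call genes translation-independent if the second contrast is also significant and more than 80% remains. If the interaction is significantly negative, call them dependent below 20% and probably dependent at 20 to 80%. Label the rest unresolved. These cutoffs are conventions, so fix them beforehand and show that moderate changes leave the main conclusions intact.

Flag genes strongly altered by inhibitor alone, because a raised baseline can conceal further induction and mimic dependence. Treat ratios from near-zero baselines cautiously too, and inspect their normalised counts. Classify each gene at the earliest time it is induced, reporting any disagreement between times. Early inhibition counts even if expression recovers, because RNA can catch up under the inhibitor, even when inhibitor alone does little. If both harvests are late, around two hours or beyond, report unaffected genes as resistant at those times, class unresolved. If few interactions reach significance with three replicates, rank candidates by retained induction and describe them as provisional.

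For the paper, plot induction with inhibitor against induction without it, coloured by class, so that independent genes lie near or above the diagonal and dependent ones near zero. Spend the PCR on two or three genes per class and the key follow-up candidates, ideally in fresh samples, adding all four conditions at 30 and 60 minutes if the harvests missed the first rise. Intronic primers with no-RT controls will help distinguish continued transcription from mRNA stabilisation.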